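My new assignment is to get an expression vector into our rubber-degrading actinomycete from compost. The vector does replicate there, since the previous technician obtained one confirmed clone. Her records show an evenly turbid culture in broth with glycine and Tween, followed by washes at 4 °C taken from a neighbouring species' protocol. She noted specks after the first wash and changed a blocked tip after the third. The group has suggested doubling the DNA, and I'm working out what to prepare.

The culture was smooth in the flask and turned speckled only during washing. That puts the start of aggregation in the preparation itself. Losing the Tween might contribute, but cold washes can clump some soil actinomycetes, and the neighbouring species' tolerance is no guarantee for ours. Extra DNA probably wouldn't reach cells inside a lump big enough to block a tip.

I'll therefore test temperature while holding the DNA and pulse constant. I'll pellet an un-iced culture at 15 °C, using 2,400 × g for 10 minutes, in two equal portions. Each gets water three times and 10% glycerol once, with one set of solutions at room temperature and the other chilled. After matching densities and viewing wet mounts, I'll ice both for the same short time and electroporate.

My measure will be colonies / (µg of vector × fraction plated), backed by a no-DNA plate and PCR. I won't lean on viable counts, which score a whole aggregate as one cell. This idea rests on limited experience in a different strain, so I want agreement between independent cultures before rewriting our procedure.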